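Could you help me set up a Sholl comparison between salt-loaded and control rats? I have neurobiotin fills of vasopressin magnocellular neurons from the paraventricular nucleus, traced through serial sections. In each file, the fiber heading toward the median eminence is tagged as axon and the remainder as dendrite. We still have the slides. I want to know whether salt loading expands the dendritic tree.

Recheck the tags first. These neurons can have several axon-like processes, and any tagged as dendrite will inflate your intersections. Blind to treatment, follow every process from the soma and proximal dendrites to its end, searching beyond myelinated tracts where label may resume. Long travel at constant diameter, extensive thin beaded branching or vesicular glutamate transporter 2 labeling marks a process as axon-like. Beads alone do not. Tally independent axons, collaterals and ambiguous processes separately. Evidence for extra axons is limited, so judge each cell individually. Then compare dendritic Sholl profiles with and without the ambiguous processes.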